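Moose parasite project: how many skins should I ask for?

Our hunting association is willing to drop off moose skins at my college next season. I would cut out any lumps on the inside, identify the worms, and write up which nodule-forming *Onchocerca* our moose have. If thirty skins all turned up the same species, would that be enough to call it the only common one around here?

No, and more skins would not fix it. Ask to be there when the moose are skinned.

In red deer, skinning separates two species. *O. jakutensis* nodules stick to the hide, and *O. flexuosa* nodules stay on the carcass, mainly in the fascia of the back muscles. A stack of skins can thus yield one species even where the animals carry two. This comes from looking at visibly infected wild Swiss deer, without tallies for each surface. Moose are untested, so assume you need their carcasses too.

On each animal, go over the inside of the skin at the lower back and thighs. Then search the exposed fascia from shoulder blades to sacrum, and across the thighs. Bag, count and identify the two lots separately.

Those records will also show whether drop-offs could do in later years. They may, if the skins pick up the same infections as the carcasses, while finding no *O. flexuosa* on either means you need more animals to judge. For next season, book visits to the skinning shed and search all thirty moose on both surfaces.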